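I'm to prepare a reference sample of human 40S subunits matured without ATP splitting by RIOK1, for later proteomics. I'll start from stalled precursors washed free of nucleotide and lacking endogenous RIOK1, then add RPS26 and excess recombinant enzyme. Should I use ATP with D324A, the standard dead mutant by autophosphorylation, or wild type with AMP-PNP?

Most people would worry about contaminating native RIOK1, but these particles won't have any.

What bothers me is letting one substitution guarantee that a reaction never happens. Damaging part of a mechanism can leave the other steps working, especially consequential when the damaged molecules are plentiful. I remember that DNA ends dephosphorylated to keep sequencing adapters off probably still attach them by the other strand, enough to spoil a run rich in ends.

With enzyme in excess, every particle could get its own single turnover. My hydrolysis-free reference might then consist largely of complexes that had already split ATP.

That is probably what D324A does: on matured subunits it appears to retain ADP and a phospho-aspartate. Successful maturation wouldn't prove that catalysis had been bypassed, and a clean phosphate-release assay wouldn't either.

I'll use wild type with 1 mM non-hydrolysable AMP-PNP for an hour, alongside buffer and ATP controls, expecting slightly less cleavage than with ATP. Before sending anything for proteomics, I'll measure mature/(mature + precursor) and confirm that it exceeds the buffer value.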